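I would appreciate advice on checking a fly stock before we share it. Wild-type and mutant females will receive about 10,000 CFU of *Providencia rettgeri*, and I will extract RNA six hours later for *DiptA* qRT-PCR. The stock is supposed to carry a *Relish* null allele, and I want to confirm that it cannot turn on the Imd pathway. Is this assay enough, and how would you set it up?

Your *DiptA* assay suits this job. Diptericins cause trouble in this infection when the aim is to detect a response above the infected wild-type level. They miss loss of the negative regulators Pirk and Pickle, which *Attacin D* reveals, although results differ between labs and anyone asking that question should check with a *pirk* mutant. You are asking whether induction is abolished. Diptericin is strongly induced by infection and needs Relish, so it shows that difference clearly.

Prepare infected and unchallenged females of both genotypes, with at least three independent pools per group. Inject them in one session from the same bacterial suspension. Normalize *DiptA* to a stable reference transcript, and express each group relative to infected wild type. The wild-type flies should show strong induction over their unchallenged siblings, which tells you that the injection and assay worked.

If the infected mutants show substantial induction, genotype the stock again before it leaves the lab. If they stay near unchallenged levels while wild type responds, conclude that Imd induction is lost and send the stock.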